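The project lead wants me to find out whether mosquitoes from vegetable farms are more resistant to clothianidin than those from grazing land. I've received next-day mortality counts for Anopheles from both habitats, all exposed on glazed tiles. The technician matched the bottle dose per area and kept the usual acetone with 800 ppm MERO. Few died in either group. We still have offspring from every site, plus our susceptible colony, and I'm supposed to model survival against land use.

Survival on a tile indicates resistance only if that tile kills susceptible mosquitoes. Equal dose per area roughly preserves potency for insecticides in plain acetone, but those that need MERO can be about 10–200 times less effective on tiles than in bottles. My counts may simply reflect underdosing. A model fitted now could hide a real habitat difference and suggest resistance everywhere.

My first decision has to be the MERO level. On tiles, moving from 800 to 2000 ppm can strengthen clothianidin by tens of times, against a few times in bottles, so changing it later would void my calibration. I'll start at 2000 ppm in acetone, check that it is harmless alone, and use it for every dilution. Even then, I expect the old dose to be too low.

Next I need a very wide curve from the susceptible colony. Surface dose is concentration times volume divided by area, so 1.125 ml of 10 mg/ml on a 15 × 15 cm tile gives 500 mg/m². I'll descend fivefold to about 0.006 mg/m², allowing an hour to dry, half an hour of exposure and 24 hours before counting. The midpoint may lie near 1 mg/m², although that guide has little behind it and my colony could differ.

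I'll add doses on the steep stretch and make sure separately coated batches all level off near 100% mortality. Then I'll estimate the dose killing 99.9%, double it for a provisional discriminating dose, and divide by 50 to get the coating solution in mg/ml. From there on, MERO, volume and timings stay the same.

Only then will I retest both habitats, with standard bottles alongside and the colony in both formats. If colony mosquitoes survive, I'll suspect delivery and use topical application to bypass the surface. The new counts can go into the land-use model, but any formal resistance claim must rest on the standard assays, since no tile dose is validated.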